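A signal with two sources flatters whichever one I name it after. Today's reading concerned plants engineered to add fucose to sugar chains ending in GalNAc. Success stops a GalNAc-binding protein from sticking, so lost binding gets counted as conversion. But chains lacking GalNAc don't bind either, and some enzymes yield plenty of them. The wanted product needs its own measurement.

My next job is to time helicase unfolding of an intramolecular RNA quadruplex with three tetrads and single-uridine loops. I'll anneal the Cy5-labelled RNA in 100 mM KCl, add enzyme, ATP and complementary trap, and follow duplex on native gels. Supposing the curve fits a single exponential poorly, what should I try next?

Before adding another exponential, I should ask what feeds the curve. Duplex is as ambiguous as lost binding. Potassium also supports quadruplexes between strands, and these, like the GalNAc-free chains, give the same readout. They could supply all my duplex while the compact intramolecular fold stays shut, leaving me with a rate for the wrong reaction.

Unlike the sugar chemists, I need no second assay. I'll assign the fast intramolecular, middle duplex and slow intermolecular bands using a duplex marker and lithium-annealed RNA, where the slow band should fade. Then I'll express each as a fraction of its whole lane. From the intramolecular fraction, m, I'll calculate unfolding as 1 − m(t)/m(0), claiming it only if it exceeds the trap-only value.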